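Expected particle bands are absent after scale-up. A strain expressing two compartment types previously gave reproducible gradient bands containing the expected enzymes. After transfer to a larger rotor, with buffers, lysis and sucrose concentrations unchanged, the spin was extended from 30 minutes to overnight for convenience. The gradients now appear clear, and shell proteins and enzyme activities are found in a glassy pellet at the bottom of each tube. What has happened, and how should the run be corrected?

The particles have sedimented through the gradient because the spin was far too long. This is a rate-zonal separation, which depends on stopping while they are still travelling. Protein compartments are denser than the sucrose in typical gradients, so they never reach a stable band. Finding both shells and activity in the pellet supports this.

1. Return to a short run matched to the original. Multiply 30 minutes by the new rotor's k-factor divided by the old one's, using values for the actual speeds. Each is the rated k-factor multiplied by the square of maximum speed over run speed. For example, adjusted values of 130 for the old rotor and 250 for the new give about an hour.

2. Keep the gradient comparable. Use the same temperature and sucrose range, preferably in swinging buckets, with a load of no more than about 5% of the gradient volume. A deep sample layer broadens the bands and may merge the two types.

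3. Pilot the timing with a little material. Stop at about three quarters of the calculated time, with gentle braking, and look for bands by shining a lamp through the tube against a dark background. Spin longer if they are still high.

4. Collect fractions from the whole tube, including the bottom, and assay a marker for each compartment. Material near the top needs longer. Substantial pelleting in a properly matched run suggests aggregation, so dilute the load and clarify it briefly first.

The existing pellets may be recoverable. Cover them with a little cold buffer, leave them on ice for several hours, and resuspend with a wide-bore tip. Clear briefly at low speed and rerun. Check by negative-stain EM, because activity does not prove that shells are intact, and use fresh material for permeability or structural work.

If an overnight pause is needed, run the short spin and hold the collected fractions at 4 °C.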